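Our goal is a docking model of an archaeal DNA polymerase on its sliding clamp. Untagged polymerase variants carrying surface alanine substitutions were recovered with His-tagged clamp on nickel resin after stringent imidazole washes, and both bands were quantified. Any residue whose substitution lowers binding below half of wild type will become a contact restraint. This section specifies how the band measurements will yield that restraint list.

Assign restraints from background-subtracted polymerase at constant clamp input. With doses and handling matched, calculate (variant with clamp − variant without clamp) / (wild type with clamp − wild type without clamp), and select replicated values below 0.5.

Bound polymerase may keep extra clamp on the resin during washing. Scaling to recovered clamp could therefore lift weak binders above the threshold and omit real contacts from the model. Tabulate clamp recovery separately, and permit such scaling only if a replicated clamp-only control shows that polymerase has no effect on it.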